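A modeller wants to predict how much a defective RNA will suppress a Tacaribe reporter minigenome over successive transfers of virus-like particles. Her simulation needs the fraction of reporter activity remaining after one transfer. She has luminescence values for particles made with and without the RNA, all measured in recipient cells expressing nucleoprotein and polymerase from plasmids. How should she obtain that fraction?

Take an illustrative model, S = Am/(K + m), where S is signal, m is delivered minigenome, A is the ceiling and K is the half-saturating input. If the RNA reduces delivery to fm, the signal ratio becomes

R = f(K + m)/(K + fm).

If abundant helper proteins make K much smaller than m, R approaches one despite reduced packaging. Relieved competition could also hide inhibition; neither mechanism is proven.

She should therefore measure R in untransfected recipients, with supplemented ones alongside, after confirming that the untransfected control exceeds no-polymerase background and falls on dilution.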